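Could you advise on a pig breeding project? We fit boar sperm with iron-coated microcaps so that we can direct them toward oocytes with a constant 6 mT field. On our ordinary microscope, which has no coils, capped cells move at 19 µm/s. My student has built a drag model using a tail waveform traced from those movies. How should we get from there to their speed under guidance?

Move the sample to the coils and measure it. Your model replays one waveform, whereas a real flagellum responds to constraints on the head. Capped bull sperm can swim about 1.6 times faster in a static 5–10 mT field at the same beat frequency, probably because limiting head yaw reshapes the beat. Fixed-waveform models predict only a few percent.

That makes 30 µm/s a possibility worth testing, but the factor is weakly supported even in bulls and cannot be assumed for boars.

Take three-second movies at roughly 500 frames per second, both at zero and at 6 mT. Average positions over 0.1 seconds for speed, and read frequency from the oscillation of tail curvature. Divide speed by frequency to see whether each beat carries the cell farther. Then switch the coils on and off during one track, looking for a reversible change, and confirm that vacant caps stay put. Use your measured boar speed for planning, counting only progress toward the oocyte when you calculate arrival times.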